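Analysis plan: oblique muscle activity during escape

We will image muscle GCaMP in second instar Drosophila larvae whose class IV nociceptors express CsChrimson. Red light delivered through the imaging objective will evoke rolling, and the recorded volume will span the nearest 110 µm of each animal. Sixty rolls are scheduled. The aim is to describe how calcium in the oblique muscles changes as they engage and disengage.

Classify every roll as a contracting or relaxing view, and analyze the classes separately, taking onsets only from the former. Larvae roll toward the side receiving nociceptive input, so about four fifths of recordings should show muscles entering the C-bend. A pooled average would chiefly describe contraction, even with balanced rotation directions. We expect only around ten relaxing views. This estimate rests on limited evidence, so we will check it against our counts before exclusions. If relaxation is too sparsely covered, we will add a separate cohort triggered through the downstream Goro neurons.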